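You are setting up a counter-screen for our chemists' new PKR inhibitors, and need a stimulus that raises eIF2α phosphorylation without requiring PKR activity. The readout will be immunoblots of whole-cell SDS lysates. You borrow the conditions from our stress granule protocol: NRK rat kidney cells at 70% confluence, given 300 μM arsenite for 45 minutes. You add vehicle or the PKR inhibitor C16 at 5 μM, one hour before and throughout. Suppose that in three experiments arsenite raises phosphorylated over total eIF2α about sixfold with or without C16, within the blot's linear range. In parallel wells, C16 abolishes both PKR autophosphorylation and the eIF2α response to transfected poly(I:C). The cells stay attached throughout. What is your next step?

Arsenite gives you a reproducible sixfold rise that survives C16, while the same inhibitor abolishes PKR autophosphorylation and the poly(I:C) response in parallel wells. That fits arsenite acting mainly through HRI, and the straightforward reading is that you already have your stimulus.

If this counter-screen later misled the chemists, how would it have happened? One possibility is that PKR was contributing all along and C16 failed to block it. Your poly(I:C) control makes that unlikely, since it shows inhibition in these cells at this dose, and the drug stays present throughout. Arsenite would have to selectively defeat the inhibitor, and nothing here suggests it does.

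A more plausible explanation would be a biological ceiling. Even with a linear blot, strong stress can phosphorylate much of the available eIF2α, hiding a small PKR contribution or weak inhibition of another kinase. But you need a response that doesn't require PKR, and a dispensable contribution wouldn't violate that. It just means that a compound leaving the signal intact hasn't been proved selective against every other eIF2α kinase, which no single stimulus could establish anyway.

C16 may well hit other kinases at 5 μM, but that would complicate things if it had suppressed the arsenite response, and it didn't. An off-target boost that precisely cancels a loss in three experiments is far-fetched. Borrowing a stress granule protocol is also harmless, because whole-cell SDS lysis recovers protein whether or not it has entered granules. The cells remain attached and you normalize to total eIF2α, so selective cell loss is a poor explanation too. I see no reason to make a knockout or identify the responsible kinase first.

I would adopt 300 μM arsenite for 45 minutes and start testing the new inhibitors, with the same one-hour pretreatment. Keep vehicle and C16 as reference lanes, and test each compound at a concentration that blocks the poly(I:C) response, so that sparing the arsenite signal means something. I'm confident these conditions suit your purpose.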